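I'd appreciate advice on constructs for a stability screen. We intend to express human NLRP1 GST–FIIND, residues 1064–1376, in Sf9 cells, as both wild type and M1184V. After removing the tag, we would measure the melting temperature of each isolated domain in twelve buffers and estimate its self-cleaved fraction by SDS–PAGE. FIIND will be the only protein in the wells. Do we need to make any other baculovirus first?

No, those two are all you need. An extra virus matters when FIIND M1184V is coexpressed with DPP9 in Sf9 cells to make the ternary complex. Free UPA is limiting there, so the proteins copurify but SEC–MALS finds DPP9 dimer, and the remedy is to coexpress SUMO–UPA. Not every lab sees the same thing, so such a project should include a mass check with and without it.

Your wells contain FIIND alone, and no DPP9 complex is being assembled. Extra UPA would serve no purpose, and any that carried through could distort your estimate of cleavage.

Purify each variant by GST capture, TEV cleavage and gel filtration. Collect the monomer peak in both cases, because wild type also forms oligomers. Cleaved FIIND stays together as one particle, so use the denaturing gel to compare the uncleaved band with the ZU5 and UPA bands. Then run replicate melting curves at matched protein concentrations in your twelve buffers. Start the two expressions as planned.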